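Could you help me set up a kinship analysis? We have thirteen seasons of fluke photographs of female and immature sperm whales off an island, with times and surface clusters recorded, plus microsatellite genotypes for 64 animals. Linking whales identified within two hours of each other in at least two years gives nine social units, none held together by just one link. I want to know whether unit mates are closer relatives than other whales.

Such lists grow from links that never expire, so gradually merging units, or matrilines often apart, can become joined many times over. Check each unit yearly before fixing yours.

For well-observed years, calculate 2x/(a+b), where x counts days a pair shared a cluster, and a and b count each whale's identification days. Network modularity above roughly 0.3 suggests subdivision. Tabulate the subsets' days together and apart.

If separation becomes near-constant company, keep the original units and date their merger, since pooling can dilute relatedness. If association fluctuates, label modules within one unit. No validated cutoff distinguishes these, so test kinship pooled and split.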